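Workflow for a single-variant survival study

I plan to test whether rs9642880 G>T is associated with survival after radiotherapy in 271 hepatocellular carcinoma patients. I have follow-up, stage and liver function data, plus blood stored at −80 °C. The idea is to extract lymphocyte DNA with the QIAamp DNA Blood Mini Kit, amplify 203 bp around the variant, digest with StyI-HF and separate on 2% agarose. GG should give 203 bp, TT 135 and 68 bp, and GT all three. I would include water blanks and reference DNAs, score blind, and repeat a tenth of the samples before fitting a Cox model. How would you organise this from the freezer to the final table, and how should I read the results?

The main technical risk is incomplete digestion, which would make TT resemble GT or, with complete failure, GG. Distorting the survival comparison would require many miscalls, and these would generally weaken an association. That is unlikely with a short amplicon, excess enzyme and TT and GT references in every batch. Repeats also expose sporadic failures. The 68 bp band may be faint, but 203 and 135 bp separate well on 2% agarose and suffice for calling.

The workflow is therefore sound. Code and thaw the blood, extract and quantify DNA, then amplify in batches containing blanks and references. Confirm a single product, digest at 37 °C and score the gel. Repeat any batch whose TT reference retains uncut product, and any sample with ambiguous bands. Check call rate, repeat concordance and Hardy–Weinberg proportions before linking genotypes to outcomes.

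Measure survival from the start of radiotherapy, prespecify the genetic model, plot Kaplan–Meier curves and fit the Cox model with stage and liver function, checking proportional hazards. Tabulate patients, deaths, median survival, and crude and adjusted hazard ratios with confidence intervals by genotype. With GG as reference, a ratio above one indicates worse survival. Such an association would be prognostic, since showing a radiotherapy-specific effect requires an unirradiated comparison group.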